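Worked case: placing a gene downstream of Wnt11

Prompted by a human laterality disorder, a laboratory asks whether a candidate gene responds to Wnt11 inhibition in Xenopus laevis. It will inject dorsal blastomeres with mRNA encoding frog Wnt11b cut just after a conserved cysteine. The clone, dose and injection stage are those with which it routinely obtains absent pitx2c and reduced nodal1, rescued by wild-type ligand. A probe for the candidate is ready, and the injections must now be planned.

The potency of a truncated Wnt belongs to a particular sequence with a particular ending, and it may not survive transfer to an ortholog. Human WNT11 becomes a better inhibitor when trimmed 12 residues back from the traditional site, whereas frog Wnt11b becomes a worse one. Anyone adapting a construct across species should therefore compare nearby stops by protein level and direction of phenotype.

Here no endpoint is being transferred. The human disorder supplies the motivation, but the reagent is the same frog clone already validated in these embryos under these conditions. A truncation series is unnecessary, and the laboratory should use the construct as it stands.

Inject the customary dose, keep control siblings, and fix both groups at matched stages for the candidate probe. Raise some embryos from each clutch to score pitx2c as left, right, bilateral or absent, confirming that the day's injections worked. Include the usual rescue group, repeat across clutches, and set sample sizes from pilot rates for the new marker. A change reversed by wild-type ligand supports placing the candidate downstream of Wnt11.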